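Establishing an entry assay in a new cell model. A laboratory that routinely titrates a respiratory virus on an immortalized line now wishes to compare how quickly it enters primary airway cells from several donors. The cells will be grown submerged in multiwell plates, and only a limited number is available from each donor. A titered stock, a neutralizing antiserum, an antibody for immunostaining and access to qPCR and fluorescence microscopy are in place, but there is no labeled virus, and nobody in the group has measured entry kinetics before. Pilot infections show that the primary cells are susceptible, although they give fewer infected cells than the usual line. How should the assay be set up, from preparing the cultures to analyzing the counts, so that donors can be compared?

Use an antibody escape time course, normalizing each donor to its own plateau so that entry speed is separated from susceptibility. It needs no labeled virus.

Practice on the usual line, then set the timing in a pilot with one donor, since half-escape can take minutes or hours depending on the virus, cells and antiserum. Seed collagen-coated 96-well plates at matched passage and confluence. Choose a dose giving roughly 200 infected cells per well while staying below about 20% infection, and confirm that the antiserum neutralizes at least 95% of cold-bound virus. Keep its lot, dilution and handling fixed across donors.

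Bind virus for an hour at 4°C, wash twice cold, and add prewarmed medium on a 37°C block. Add antiserum at 0, 10, 20, 40, 60, 120 and 180 minutes, giving the zero wells theirs before warming. Sample earlier if the pilot is past half-escape by 10 minutes. Triplicates with uninfected and no-antiserum controls take 27 wells per donor. Leave the antiserum on, fix before secondary spread, and stain for antigen and nuclei. Include the usual line in every run.

Calculate the percentage infected, subtract the zero-time background, and fit each curve for its half-maximal time, extending the series if it hasn't leveled off. Compare donors by fold change, since escape times can overstate how long internalization takes. Report the plateau separately, and repeat on two or three days, treating donors as the biological replicates.

If cells are scarce, use duplicates before dropping early times. If neutralization is incomplete, measure protease-protected viral genomes by qPCR, remembering that this also counts nonproductive uptake.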